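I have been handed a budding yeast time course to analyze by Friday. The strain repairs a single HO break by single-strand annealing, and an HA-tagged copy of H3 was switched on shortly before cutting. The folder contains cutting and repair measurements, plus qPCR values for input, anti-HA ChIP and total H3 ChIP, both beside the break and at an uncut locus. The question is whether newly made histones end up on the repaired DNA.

My first concern is whether the feature that identifies a new histone lasts long enough to be measured. When that feature is K56 acetylation, it may not. Sirtuins appear to take it off so promptly at a repaired break that the ChIP ratio stays level unless the cells are given nicotinamide. Here, though, new H3 is recognized by HA, which is part of the polypeptide. A deacetylase cannot remove it, so I have no reason to request inhibitor-treated cultures. The standard analysis will do.

1. I will plot cutting and repair product formation, to confirm that most cells were cut and to locate the period when chromatin should be returning.

2. I will convert each ChIP value to a fraction of input, correcting for the input dilution and checking that the signals exceed background.

3. I will examine total H3 alone. A dip followed by recovery beside the break would show that nucleosomes were lost and restored.

4. I will calculate (HA IP/input)/(H3 IP/input) for every sample and express it relative to the value before cutting at the same locus.

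5. I will draw separate curves for the break and the uncut locus, keeping the replicates visible. The tagged pool grows after induction, and replication and ordinary exchange can put it into chromatin elsewhere, so some increase at the control would be unsurprising.

6. I will line up those curves with repair. A larger gain at the break as H3 returns would support incorporation of new histones during reassembly.

If H3 recovers without any extra HA, I will check that the tagged protein was well expressed. Provided it was, I can report that the repaired region shows no detectable preference for histones made after induction. I can start on the numbers today.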